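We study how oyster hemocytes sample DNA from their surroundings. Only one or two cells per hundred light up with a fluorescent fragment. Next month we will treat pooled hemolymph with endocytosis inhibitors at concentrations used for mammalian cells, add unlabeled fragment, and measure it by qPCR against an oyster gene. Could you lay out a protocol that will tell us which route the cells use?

An inhibitor can suppress uptake only in the few cells capable of it, but it can injure the membrane of any cell in the tube. DNA entering injured cells may survive surface digestion and lift the signal roughly five- to thirtyfold.

Approximate the treated-to-control ratio as R ≈ r + kd/f. Here r is the proportion of real uptake left, f is the competent fraction, d is the newly leaky fraction, and k is a leaky cell's DNA load relative to a competent cell's.

1. Measure f with your fluorescent fragment after protease stripping, and verify by confocal microscopy that it is inside.
2. Run dose series of several drugs per pathway, including nystatin and cytochalasin D. Which drugs cause damage varies with cell type, so mammalian doses guarantee nothing. Be suspicious if DNA-positive cells become more frequent.
3. Add a membrane-impermeant dye during DNA exposure to estimate d, and compare probe brightness to estimate k. Score cells that glow in unrelated channels as damaged.
4. Select doses that keep kd/f well under the decrease you want to see. This step matters most. If f is 0.02 and k is 1, leakage in just 1% of cells cancels a 50% inhibition, so ordinary viability thresholds are too loose.
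5. At those doses, digest with DNase and then proteinase K, and quantify the fragment against your oyster gene. If leakage persists, sort intact cells beforehand or switch drugs.
6. Set the qPCR values beside the cell counts, since a drug may change binding without changing entry.
7. Name a route only when independent inhibitors reproducibly reduce internalized DNA. A large rise probably reflects injury and does not establish compensatory uptake.

The evidence comes from limited work in mammalian tumor cells, with damage inferred mostly from appearance. The formula, dye check and sorting are untested, so see whether excess signal tracks dye entry across your own doses.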